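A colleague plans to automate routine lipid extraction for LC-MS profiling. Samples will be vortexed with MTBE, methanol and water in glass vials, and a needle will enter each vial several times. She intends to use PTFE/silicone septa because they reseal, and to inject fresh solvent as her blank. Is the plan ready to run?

It needs changing. Those septa release intense polysiloxane contamination when repeatedly pierced and vortexed with MTBE, and her blank never touches them. Plain PTFE discs cut the peaks more than 100-fold. They need a conical side-port needle, because blunt ones occasionally core them. Since discs do not reseal, she should weigh a pierced solvent vial across her longest wait. She should take blanks through the entire procedure with both closures, compare the series spaced 74.019 Da apart, and adopt the discs and needle if it drops sharply.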